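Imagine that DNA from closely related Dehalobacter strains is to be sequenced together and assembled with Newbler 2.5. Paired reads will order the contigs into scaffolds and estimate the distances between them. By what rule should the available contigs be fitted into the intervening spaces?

Reads from several repeat copies collapse into one contig, which probably then extends into one copy's surroundings. Its tip often fits that locus alone, so true bridges elsewhere fail end-to-end matching. Therefore accept high-identity local overlaps. A tip that matches another copy's flank, without support from reads anchored here, is misplaced, so let the unique flank replace it. Contigs also overlap, so concatenation would double shared bases. Hence the fill's length equals the contig's length minus trimmed tips minus both overlaps. Adopt the fill when this matches the estimated distance and pairs span both junctions.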